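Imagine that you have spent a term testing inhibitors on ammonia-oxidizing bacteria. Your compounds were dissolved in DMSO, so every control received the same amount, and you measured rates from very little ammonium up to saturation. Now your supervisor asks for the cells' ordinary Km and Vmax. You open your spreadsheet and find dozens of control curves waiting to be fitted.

Those controls may themselves be inhibited. Just 0.1% DMSO can shrink both apparent parameters by a tenth to a third, seemingly more in Nitrosospira multiformis than in Nitrosomonas europaea, while growth carries on normally. So give your supervisor solvent-free values. Experience varies among labs, which means you should check yours. Divide about four independent washed cultures, run complete curves with and without solvent, and calculate paired ratios for each parameter. Only when both 95% intervals fit within your tolerance can that spreadsheet stand for uninhibited cells.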